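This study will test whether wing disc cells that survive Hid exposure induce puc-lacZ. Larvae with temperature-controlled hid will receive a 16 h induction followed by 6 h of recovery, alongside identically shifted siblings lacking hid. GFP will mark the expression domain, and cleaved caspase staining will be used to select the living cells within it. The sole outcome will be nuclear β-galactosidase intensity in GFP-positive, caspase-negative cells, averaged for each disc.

Pulse length matters when a claim concerns dying cells. After recovery, they show puc-lacZ if induction lasted 6 h but have little if it lasted 16 h, so calling them JNK-negative requires a comparison with a short pulse plus recovery. Our outcome concerns only survivors, which are labeled after either pulse, and recovery is already included. We will therefore use the single planned schedule, compare the disc averages between ablated larvae and their siblings, and report the difference as the survivor response at that time.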